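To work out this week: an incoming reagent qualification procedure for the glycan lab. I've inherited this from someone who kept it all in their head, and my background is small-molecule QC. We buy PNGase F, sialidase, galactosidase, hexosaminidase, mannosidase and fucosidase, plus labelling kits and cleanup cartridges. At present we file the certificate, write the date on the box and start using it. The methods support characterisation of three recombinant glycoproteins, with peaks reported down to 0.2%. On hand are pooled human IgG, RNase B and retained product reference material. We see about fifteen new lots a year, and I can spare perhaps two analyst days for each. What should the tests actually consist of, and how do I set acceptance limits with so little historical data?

I'll run each new lot beside the current one, testing that it does its job and nothing else. With reporting at 0.2%, side activities matter most.

1. For PNGase F, I'll confirm complete RNase B deglycosylation by gel shift and compare IgG profiles and yields.
2. For exoglycosidase activity, I'll digest labelled IgG glycans (RNase B for mannosidase) under method conditions, requiring residual substrate below 0.2%.
3. For side activities, I'll read the certificate, then use five times the usual enzyme overnight, beside buffer-only and enzyme-only controls, requiring no unexplained product above 0.1%. Both substrates are needed, since a contaminant only shows when its target sugar is exposed. Even within specification, bovine kidney fucosidase may carry enough hexosaminidase to make minor peaks look fucosylated overnight. I'll also test it on a purchased non-fucosylated, GlcNAc-terminated standard at the method's substrate amount, dose and time, switching to recombinant enzyme if GlcNAc is lost.
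4. For kits and cartridges, I'll compare triplicate product reference preparations and a blank, watching recovery and sialylated peaks.

For comparison limits, I'll pool old reference runs with six preparations over three days and use the mean ±3 SD, provided that is tighter than the product decisions require. Until then, reasonable starting points are ±5% relative for major peaks, ±20% for minor ones, ±0.1 percentage point near the reporting limit and 80 to 120% of current-lot signal. I'll review these after a year.

Batching lots should keep this within two days each, and frozen aliquots of labelled glycans will expose gradual drift. New lots stay quarantined until they pass, and I'll start with tissue-derived and plant-derived enzymes, the likeliest to be contaminated.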